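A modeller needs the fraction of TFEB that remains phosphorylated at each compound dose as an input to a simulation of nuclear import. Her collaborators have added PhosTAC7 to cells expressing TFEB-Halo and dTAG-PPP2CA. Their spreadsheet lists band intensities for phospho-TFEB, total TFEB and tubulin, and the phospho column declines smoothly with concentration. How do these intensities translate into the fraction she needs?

After loading correction, phospho-signal is P = aNf and whole-smear signal is T = bN, where N is abundance, f is the phosphorylated fraction, and a and b are detection constants. Relative to vehicle, therefore, f/f₀ = (P/T)/(P₀/T₀). Absolute fractions require calibration.

P alone misleads because chloroalkane bridges can lower N without changing f, leaving TFEB-Halo fainter but unshifted. Model a decline in f only if it disappears with inactive phosphatase and with dTAG alone. If only N falls, remeasure using bromoTAG-dTAG and non-covalent BDPIC, which supports rapid TFEB dephosphorylation by PPP2CA. Validate each target's pairing separately.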